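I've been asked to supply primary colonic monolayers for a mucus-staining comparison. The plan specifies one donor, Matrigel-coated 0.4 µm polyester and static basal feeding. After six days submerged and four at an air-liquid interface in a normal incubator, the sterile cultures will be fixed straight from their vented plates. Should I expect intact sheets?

These are gentle conditions, and gentle conditions can conceal a shortcoming. Grey mould mutants that handle oxidants poorly infect detached tomato leaves almost normally but falter on other hosts, possibly because those fight back harder.

For that to mislead me, though, my cultures would have to face something tougher later. This membrane's shortcoming emerges when the apical side turns anaerobic, especially with bacteria, and apparently sound sheets then break apart.

Mine go directly from sterile, aerated plates into fixative. Their whole life is spent submerged or at an aerobic interface, both of which the standard membrane supports well. I expect continuous monolayers, so I'll order the usual inserts, coat them with Matrigel and follow the schedule as written.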